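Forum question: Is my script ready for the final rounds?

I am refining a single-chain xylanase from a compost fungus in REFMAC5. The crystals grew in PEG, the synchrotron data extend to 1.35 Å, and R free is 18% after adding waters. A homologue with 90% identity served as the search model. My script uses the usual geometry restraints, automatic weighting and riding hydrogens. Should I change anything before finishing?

Best answer: You can keep those settings. Riding hydrogens become a concern in REFMAC5 when the resolution is worse than 3 Å, where they commonly add about half a point to R free and are best omitted by default. That is also where a homologue-restrained run followed by a jelly-body run is useful.

Your data reach 1.35 Å, so they define the atomic positions well, and riding hydrogens are standard practice. Leave them in, stay with automatic weighting, and finish with your normal checks of the difference map and geometry.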